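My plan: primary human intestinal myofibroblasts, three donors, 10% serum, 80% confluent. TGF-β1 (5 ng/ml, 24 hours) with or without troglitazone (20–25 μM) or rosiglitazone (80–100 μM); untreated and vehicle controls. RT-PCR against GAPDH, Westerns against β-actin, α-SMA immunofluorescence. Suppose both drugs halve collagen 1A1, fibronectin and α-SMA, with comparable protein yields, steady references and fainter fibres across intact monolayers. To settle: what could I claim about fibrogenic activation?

Let's start with what we are measuring. RT-PCR reports transcript relative to GAPDH, the Westerns report protein relative to β-actin, and the staining shows how much α-SMA sits in fibres in the attached cells. If the drugs had no effect on activation, what else could make all three fall?

Injury is the obvious candidate, because these doses are high and troglitazone in particular can damage cells. To halve the markers by killing, though, we would need substantial cell loss, and we would expect lower protein yields, rounded cells and gaps. Simple loss would also largely cancel on normalisation. Instead we have comparable yields and fainter fibres across intact monolayers, and the 10% serum binds much of both drugs. Milder stress remains possible, and abundant, long-lived references could miss it over 24 hours. But it would have to suppress these markers by half, at both RNA and protein level, while leaving the cultures looking healthy. General toxicity is therefore an unlikely explanation.

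We should also ask whether the signal tells us anything about PPARγ. Both drugs activate that receptor at far lower concentrations, and even allowing for serum binding, these doses leave room for other targets. Their agreement doesn't settle it, because they share a thiazolidinedione structure. This limits the mechanism we can name, but leaves the observed suppression intact.

Provided TGF-β1 raises the markers above our untreated and vehicle controls, we can claim that troglitazone at 20–25 μM and rosiglitazone at 80–100 μM attenuate TGF-β1-driven fibrogenic activation of primary human intestinal myofibroblasts over 24 hours, roughly halving collagen 1A1, fibronectin and α-SMA without overt cytotoxicity. Claiming PPARγ dependence would take an antagonist or knockdown, and reversal of established fibrosis or benefit at clinical doses would need separate experiments.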